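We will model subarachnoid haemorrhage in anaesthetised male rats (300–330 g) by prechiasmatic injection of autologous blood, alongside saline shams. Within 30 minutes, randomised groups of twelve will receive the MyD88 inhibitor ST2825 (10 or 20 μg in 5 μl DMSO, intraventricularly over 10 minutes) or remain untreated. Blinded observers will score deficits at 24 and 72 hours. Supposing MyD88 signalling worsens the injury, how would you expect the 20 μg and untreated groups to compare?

From the ventricle, ST2825 travels with cerebrospinal fluid towards the basal cisterns, where the blood lies. Some may precipitate as the DMSO dilutes, lodge near the ventricle or drain away. However, 20 μg is roughly 30 nmol, or about 100 μM across a few hundred microlitres of fluid, so considerable loss could still leave active concentrations during early inflammation. Exposure should fade over the following days.

The solvent takes the same route, and untreated rats receive neither solvent nor puncture. DMSO can irritate tissue or scavenge radicals, but 5 μl infused slowly dilutes to roughly 1–2% of the fluid volume, then disperses and clears well before scoring. To mask or mimic the drug, this brief exposure would have to shift behaviour for days by about as much as inhibiting an injurious pathway. A smaller effect is likelier, although a DMSO-injected haemorrhage group is needed to assign the whole difference to ST2825.

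The 20 μg group should therefore show milder deficits than untreated rats at 24 hours, probably still at 72 hours, while remaining worse than shams. The gap may narrow as the drug clears and untreated survivors recover.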